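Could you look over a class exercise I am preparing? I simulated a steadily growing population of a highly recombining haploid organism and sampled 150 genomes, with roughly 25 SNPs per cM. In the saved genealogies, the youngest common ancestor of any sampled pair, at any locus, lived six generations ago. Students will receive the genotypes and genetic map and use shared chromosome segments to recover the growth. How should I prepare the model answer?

Use the standard analysis on all 150 genomes. Extra filtering becomes relevant when a sample contains immediate relatives, whose segments date from less than 1.5 generations ago and can contribute to a spurious IBDNe trough around generation 20. Your youngest common ancestor is six generations back, so there are no such segments to remove.

First, call identity-by-descent segments with hmmIBD and retain those of at least 2 cM. A longer minimum would only cost you accuracy or precision in the older estimates. Next, give the segments and map to IBDNe, and plot the estimate and its intervals over the history you simulated. Leave the most similar pairs in, because needless pruning can push recent estimates upward.

Reports from different groups are mixed, and these settings may not suit every population. Check yours by also running IBDNe on the true segments from your genealogies. Differences between the two curves point to calling error. Then have the students read the broad growth trend in the usual way.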